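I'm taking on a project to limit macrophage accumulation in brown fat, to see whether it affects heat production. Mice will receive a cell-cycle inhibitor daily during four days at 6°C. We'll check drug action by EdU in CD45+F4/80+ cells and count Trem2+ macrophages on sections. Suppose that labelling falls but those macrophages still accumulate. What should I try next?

Before raising the dose, I should notice that my evidence of hitting the target depends on one marker in a stressed tissue. A marker is known to be exclusive only where people have looked, and elsewhere it may report on other cells. Even Ucp1-CreERT2, a mouse line used to delete genes in brown fat, acts in a few cells of a brain structure that ordinary checks miss.

My unexamined cells would be monocyte-derived dendritic cells, which carry F4/80 and expand in the cold. Single-cell transcripts put proliferation mainly in dendritic cells, with little in the accumulating macrophages. The drug could therefore lower EdU by stopping dendritic cells while macrophages keep arriving, and I'd waste mice escalating it.

F4/80+ cycling need not explain macrophage accumulation, so my next experiment must identify the dividers. In warm, cold and drug-treated cold mice, I'll give a two-hour EdU pulse on day four. Excluding eosinophils and monocytes, I'll separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, recording numbers per depot and labelling for both. If cold raises labelling only in dendritic cells, I'll turn to testing macrophage recruitment, which is the likelier explanation but still needs tracing.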